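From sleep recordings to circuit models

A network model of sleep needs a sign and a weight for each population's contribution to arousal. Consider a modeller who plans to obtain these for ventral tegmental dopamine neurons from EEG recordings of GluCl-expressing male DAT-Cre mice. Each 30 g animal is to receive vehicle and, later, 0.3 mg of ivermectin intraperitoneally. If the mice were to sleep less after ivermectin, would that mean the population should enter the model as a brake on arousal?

Such a result would establish neither the sign nor the weight. The dose works out to 10 mg/kg, at which ivermectin increases wakefulness and suppresses NREM and REM sleep in these mice even when no functional channel is present. A model fitted to the contrast would assign that drug action to the neurons, and its predictions would inherit the error. Here the sign itself would be wrong, since silencing these cells with 5 mg/kg at lights-on reduces dark-phase waking on the second to fourth days.

Suitable input data come from that lower dose, which has no detectable effect on control sleep over 48 hours. Mice expressing only the β subunit are run alongside mice expressing both. All receive vehicle and then ivermectin, at equal volume and circadian time, and all are recorded for four days so that the controls span the fitted period. For time awake, the quantity needed is:

Silencing effect = (ivermectin − vehicle) with both subunits − (ivermectin − vehicle) with β alone.

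The group × treatment interaction tests this quantity. The modeller should collect these data and fit the weight to the corrected estimate.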